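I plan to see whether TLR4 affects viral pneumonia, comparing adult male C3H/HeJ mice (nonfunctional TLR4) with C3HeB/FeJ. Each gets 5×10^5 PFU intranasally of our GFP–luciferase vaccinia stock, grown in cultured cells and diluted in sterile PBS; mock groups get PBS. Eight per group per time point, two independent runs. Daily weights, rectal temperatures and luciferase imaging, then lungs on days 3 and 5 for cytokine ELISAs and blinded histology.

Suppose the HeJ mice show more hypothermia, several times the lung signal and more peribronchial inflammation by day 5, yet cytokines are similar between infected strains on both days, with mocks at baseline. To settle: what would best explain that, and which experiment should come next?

The best explanation is that TLR4 helps restrict vaccinia replication in the lung, while other sensors sustain the measured cytokines. Next, repeat the infection in Tlr4-deficient and wild-type littermates, with lung plaque titres and an added day 1 harvest.

Several times more luciferase signal points to more infected cells, which would account for the greater peribronchial inflammation and hypothermia. Similar cytokines are compatible with this, because vaccinia also triggers TLR2 and cytosolic DNA sensing. Equal output despite more virus could even mean a weaker response per infected cell. Days 3 and 5 may also miss an early difference that set the course of infection.

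Since HeJ mice barely respond to LPS, could endotoxin in the inoculum be protecting only the controls? PBS mocks would not reveal that, but the likely dose is far too small. Even at 10 endotoxin units per mL, a 20 µL inoculum would deliver roughly 20 pg, whereas substantial lung priming generally takes tens of nanograms to micrograms. A stock from uncontaminated cell cultures, diluted in sterile PBS, has no evident source for that much, so endotoxin does not change the interpretation.

The littermate experiment ties the phenotype to Tlr4 itself, which two separately maintained substrains cannot formally do. Keep the dose, group sizes and daily measurements, and collect lungs on days 1, 3 and 5. Titrate infectious virus throughout, and measure interferon beta, inflammatory cytokines and recruited neutrophils, monocytes and NK cells on day 1.

Similar initial burdens followed by higher titres in the deficient mice would confirm that TLR4 limits viral growth. A weaker day 1 response would suggest how it does so, while an unchanged one would direct attention to protective functions outside that panel.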